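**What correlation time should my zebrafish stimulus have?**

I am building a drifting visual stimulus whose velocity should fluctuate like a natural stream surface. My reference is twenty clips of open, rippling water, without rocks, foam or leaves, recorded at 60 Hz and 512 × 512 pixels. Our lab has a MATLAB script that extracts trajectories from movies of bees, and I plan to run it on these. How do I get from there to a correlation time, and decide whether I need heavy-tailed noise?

**Best answer**

Your clips contain no distinct objects, while your script was built for bees. Ripples deform and look like their neighbors, so a Kanade-Lucas-Tomasi tracker with the usual 31 × 31 window and three pyramid levels can hop between them. Each hop is a velocity spike that raises variance and kurtosis and lowers temporal correlation. You could end up showing the fish a jerky stimulus modeled on tracking errors.

1. Fix the tracker before fitting anything: `vision.PointTracker('NumPyramidLevels',1,'BlockSize',[129 129],'MaxBidirectionalError',8)`. The fourfold wider window and single level matter most, because they pool many ripples and keep remote matches out of range.

2. Remove any later filter at 0.25 pixels of forward-backward error. That is fine for bees but can discard most water tracks, hence the 8 above.

3. Detect minimum-eigenvalue features at the center of each interval and run 32 frames in both directions, which catches more brief trajectories. Use many center frames to get enough complete ones.

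4. Check a short clip at widths of 31, 65 and 129, as my numbers are only a qualitatively tuned starting point. Overlay the paths, look for lone spikes and note the surviving fraction. Take a narrower window only if hops remain equally scarce, and add a level only if real motion outruns the tracker. Success on a rigidly sliding texture won't prove accuracy on water.

5. Calculate v(t) = x(t+1) − x(t) and subtract the mean across all tracks to get u. Per-track means would introduce false negative correlation at long lags.

6. For each component, compute C(τ) = ⟨u(t)u(t+τ)⟩/⟨u²⟩ and read off where it falls to 1/e. Kurtosis, ⟨u⁴⟩/⟨u²⟩², well above 3 argues for heavy tails.

Keeping only completed tracks tends to bias variance and kurtosis downward. Estimate uncertainty across clips, since overlapping windows are dependent, and describe your stimulus as matching coarse image motion.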